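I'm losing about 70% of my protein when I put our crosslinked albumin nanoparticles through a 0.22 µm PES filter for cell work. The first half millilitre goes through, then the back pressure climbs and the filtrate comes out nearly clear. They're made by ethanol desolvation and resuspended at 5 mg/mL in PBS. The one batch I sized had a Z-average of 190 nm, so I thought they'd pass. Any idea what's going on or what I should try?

Your particles are most likely too large for the filter. A 190 nm Z-average leaves a substantial part of the distribution above 220 nm. Those particles block the pores and form a cake that catches the smaller ones, which explains the rising pressure and clear filtrate.

I'd skip the final filtration and make them aseptically. Filter the albumin, crosslinker and buffers, then desolvate, wash and resuspend in a hood using sterile tubes and an autoclaved stir bar. Incubate an aliquot in antibiotic-free medium for several days to check for contamination.

If you need to filter, work through these causes in order:

1. The particles are too big as made. Aim for 100 to 130 nm with a PDI below 0.1. Start with 20 mg/mL albumin in water or up to 10 mM NaCl at pH 8.5 to 9, adding ethanol at 0.5 to 1 mL/min. Higher pH and less salt generally give smaller particles.
2. They are aggregating during pelleting or in PBS. Use the gentlest spin that recovers them, resuspend in water with a few minutes of bath sonication, and add sterile 10× PBS after filtering.
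3. The membrane is overloaded. Dilute to 1 mg/mL, remove clumps at 1,000 × g for 5 minutes, and use a larger filter with gentle pressure. This mainly helps once the size is right.

To tell these apart, run DLS on the current batch in both water and PBS, since it may differ from the one you sized. Around 190 nm in both points to particle size, while a larger size or PDI in PBS points to aggregation. If you can, also size it before washing to catch pelleting damage. Small, uniform particles that still clog suggest overloading.

A 0.45 µm filter will remove clumps, but won't sterilise. Also, don't dose cells from your existing filtrate on protein content alone, because much of that 30% could be free albumin.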